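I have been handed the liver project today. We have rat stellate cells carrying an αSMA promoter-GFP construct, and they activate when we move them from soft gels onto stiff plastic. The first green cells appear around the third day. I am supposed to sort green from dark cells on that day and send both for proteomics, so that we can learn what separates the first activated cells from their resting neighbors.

Before booking the sorter, I need to know whether dark means αSMA-negative. While a gene is switching on, its reporter can trail the protein by days. My dark tube could be full of activated cells, which would shrink the differences we want. This happens in freshly infarcted mouse heart, but our construct may behave differently.

I will co-stain GFP and intracellular αSMA on day 3, setting thresholds with identically processed reporter-free activated cells, resting cells and fluorescence-minus-one controls. I need the αSMA-positive fraction (p), the share of those cells that are green (s), and the share of green cells containing αSMA (v). Contamination of the dark tube is then p(1 − s)/(1 − ps/v).

As a working rule, I will sort on GFP if s and v exceed 90% and contamination is below 10%. Otherwise I will validate a later day, or sort fixed cells on the antibody after checking that our proteomics preparation tolerates fixation. Narrower gates cannot reveal cells that have no signal. Either way, I will check the negative tube for αSMA before submitting it.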